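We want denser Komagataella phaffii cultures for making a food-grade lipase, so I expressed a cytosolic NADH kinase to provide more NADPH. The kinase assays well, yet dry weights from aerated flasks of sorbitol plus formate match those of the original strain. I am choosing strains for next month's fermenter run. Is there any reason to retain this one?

Unchanged dry weights can arise when NADPH is already sufficient, or when supplying more causes oxidative damage that consumes the advantage. Formate's interference with respiration makes the latter plausible.

To distinguish them, culture both strains with and without a radical scavenger, using three independent clones and equal solvent. Calculate each strain's treated-to-untreated fold change. Retain the kinase if its fold change is clearly larger and it also outweighs the original under treatment. Matching improvements show only general protection.

Extra NADPH lowers oxidant levels in some laboratories and raises them in others, so check all four groups with dichlorofluorescin diacetate.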